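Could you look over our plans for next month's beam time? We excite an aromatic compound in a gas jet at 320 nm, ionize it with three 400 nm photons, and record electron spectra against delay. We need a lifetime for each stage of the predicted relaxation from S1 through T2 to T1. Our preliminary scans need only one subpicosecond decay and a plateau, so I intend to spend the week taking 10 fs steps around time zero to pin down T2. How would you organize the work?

Before committing that week, establish whether your probe can ionize T2 efficiently. The departing electron is usually the excited one, and the hole stays put. If T2 has a deep hole, its preferred cation state may be out of reach. It could then last many picoseconds without appearing at any step size.

1. Compute the leading configurations of S1, T2 and T1. Run the triplets explicitly, and mark any with no counterpart among the low singlets. Your singlet signal offers no assurance about those.

2. Delete the excited electron from each configuration and find the cation state that matches. At the excited state's geometry, evaluate the electron energy, eKE ≈ E(probe) − [E(matching cation) − E(excited state)]. Your three photons supply 9.3 eV. Using the lowest cation state for everything would conceal the problem.

3. If any result is near or below zero, request an extreme-ultraviolet probe and record out to high binding energy. This matters far more than delay spacing.

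4. Before the run, take broadband transient absorption spectra in an alkane, also pumping at 320 nm. Work at the magic angle, subtract a solvent blank and correct the chirp. In both experiments, put plenty of delays between one and a few tens of picoseconds.

5. Fit spectral windows separately with a sequential model convolved with the instrument response. Look for one band growing at the rate another decays, and compare the new band with calculated triplet absorptions.

6. Compare constants between techniques. If T2 builds up, it is not emptying too fast to see. Repeat in another solvent and seek gas-phase confirmation, because vibrational cooling can look similar. Keep solution lifetimes labeled as such.

Blaming a missing step on a deep hole remains an inference until the higher-energy probe tests it. If all three channels prove comfortably open, consider band overlap or rapid decay, in which case your fine scan is reasonable.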